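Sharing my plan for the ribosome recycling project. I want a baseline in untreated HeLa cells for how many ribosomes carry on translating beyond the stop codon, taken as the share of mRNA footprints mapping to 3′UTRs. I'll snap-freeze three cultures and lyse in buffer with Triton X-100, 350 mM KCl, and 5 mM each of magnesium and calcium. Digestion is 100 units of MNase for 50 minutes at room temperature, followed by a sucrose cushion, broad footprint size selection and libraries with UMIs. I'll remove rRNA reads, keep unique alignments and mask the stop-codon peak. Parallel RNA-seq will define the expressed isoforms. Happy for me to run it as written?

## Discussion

What must hold for this ratio to work? A fragment from a 3′UTR must represent a translating ribosome as reliably as one from a coding region. True readthrough is rare on most transcripts, so even modest background could dominate.

Are the obvious artefacts covered? Snap-freezing limits movement during harvest. Masking removes terminating ribosomes, UMIs handle duplicates, and RNA-seq guards against misassigned isoforms. The high salt should also dissociate many ribosomes that lack a nascent chain. That helps, but it doesn't establish what protects the remaining fragments.

Do the two regions differ in anything else? Yes, 3′UTRs carry their own bound proteins and folded RNA, and their base composition differs. MNase strongly prefers cutting beside A and U. Calcium is supplied, but 350 mM KCl is likely to reduce its activity. I would therefore expect some incompletely digested RNA and protein complexes to survive, though results from different labs disagree on whether this raises the 3′UTR share at high salt.

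Would the cleanup remove them? Not reliably. A cushion pellets heavy particles without selecting monosomes, and broad size selection keeps fragments of many origins. These can map uniquely and look reproducible across all three cultures. RNA-seq would not reveal them, because it never undergoes the same protection step.

Could I sort them out afterwards? I would want triplet periodicity as evidence of translation. MNase leaves ragged, sequence-biased ends, which blur that signal in mammalian footprints.

So I would not run it as written. I think there is a substantial risk that the 3′UTR share will overstate translation beyond the stop, possibly severalfold, though I can't predict the size. I would switch to RNase I, titrated at about 150 mM salt, and recover monosome footprints of roughly 28 to 32 nucleotides. I would then base the readthrough estimate on in-frame density between the annotated stop and the next in-frame stop, relative to coding density, using the more distal UTR as background.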